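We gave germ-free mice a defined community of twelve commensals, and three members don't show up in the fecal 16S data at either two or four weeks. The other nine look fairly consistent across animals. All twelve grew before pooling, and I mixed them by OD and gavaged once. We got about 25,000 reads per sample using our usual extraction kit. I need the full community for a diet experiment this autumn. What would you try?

I'd first run strain-specific qPCR on your existing fecal DNA and any saved inoculum. At 25,000 reads, members below about 0.01% are easily missed, so they may already be there.

If that doesn't find them, work through these:

1. They may have been dead or scarce at gavage, especially if they're strict anaerobes, since OD counts dead cells too. Use fresh cultures, pool anaerobically in reduced medium, transport in sealed vials and plate each strain for viable counts.

2. They may have been outcompeted or arrived before the gut was anaerobic enough. Regavage the three on two or three occasions, 48 hours apart. If that fails, give them first in fresh mice, alongside a facultative member if they're oxygen sensitive.

3. Your assay may miss them. Spike each into germ-free feces and run the whole workflow. Add bead beating if lysis is poor, and check for primer mismatches or reads assigned to close relatives.

Check cecal contents and small intestine too before calling anything absent.

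I'd try redosing your current mice now, then pilot both diets, since diet can decide who persists. Confirm all twelve by qPCR before the autumn experiment starts. If one still won't establish, substitute another strain with the same function, preferably a mouse isolate.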